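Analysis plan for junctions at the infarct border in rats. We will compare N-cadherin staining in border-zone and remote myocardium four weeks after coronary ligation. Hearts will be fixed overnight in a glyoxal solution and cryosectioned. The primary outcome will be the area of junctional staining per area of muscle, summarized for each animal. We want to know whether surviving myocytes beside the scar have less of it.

**Fixation.** The default will be 7.5 mL of 40% glyoxal in 92.5 mL of PBS, delivered by perfusion and continued overnight at 4 °C. It will contain no ethanol and, more importantly, no acetic acid.

**Rationale.** Stained area depends on separating junctions from background. Brain and cell formulas often include acid, yet in mouse heart an overnight exposure to 0.8% acid in 3% glyoxal depresses N-cadherin signal-to-noise severalfold for at least one antibody. A similar loss here would hide dim junctions and could exaggerate regional differences.

**Pilot.** Whether rat heart behaves the same way is an open question. Matched pieces of one spare heart will spend the night in either the default or the candidate acid formula, including any pH adjustment. We will compare disc pattern and signal relative to neighboring muscle under identical acquisition settings. We will judge N-cadherin itself, since several other mouse heart targets are less sensitive.

**Decision.** Acid will be adopted only for a clear advantage confirmed in additional hearts. Otherwise, all study animals will receive plain 3% glyoxal.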